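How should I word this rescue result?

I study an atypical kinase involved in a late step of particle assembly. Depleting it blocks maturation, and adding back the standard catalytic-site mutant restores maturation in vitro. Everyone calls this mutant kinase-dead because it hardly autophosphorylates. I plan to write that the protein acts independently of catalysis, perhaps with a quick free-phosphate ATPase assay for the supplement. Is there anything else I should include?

**Best answer**

I would hold off on that claim. Your mutant might cleave ATP once and never let go of the products. Both of your activity assays could then look negative, while one cleavage per particle gives full rescue. Human RIOK1 D324A is the cautionary case: despite its kinase-dead label, it seems to sit on mature 40S subunits holding ADP and a phospho-aspartate. That rests on structural interpretation, so test your own protein.

Find out what it holds inside the complex. If you have a good map, compare the fit of ATP with that of ADP plus a phosphorylated residue. Otherwise, do a single-turnover incubation with alpha-labelled ATP and denature before chromatography, so bound ADP gets counted. Subtract a control lacking the kinase.

Also give stalled particles buffer, ATP or AMP-PNP (1 mM nucleotide, one hour), with wild type and mutant in parallel. If the non-hydrolysable analogue raises the mature fraction, binding probably suffices. If it doesn't, it may simply be a poor mimic.

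For now, write: "The mutant supports maturation, suggesting that repeated ATP turnover is unnecessary."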